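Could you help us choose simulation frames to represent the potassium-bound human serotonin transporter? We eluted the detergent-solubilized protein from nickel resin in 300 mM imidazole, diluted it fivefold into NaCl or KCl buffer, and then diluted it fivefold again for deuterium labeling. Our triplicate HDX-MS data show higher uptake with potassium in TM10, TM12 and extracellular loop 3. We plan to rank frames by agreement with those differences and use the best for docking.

First establish which differences belong to the ion swap. Your protein equilibrated in 60 mM imidazole and was labeled in 12 mM. Matching those amounts does not guarantee cancellation: imidazole can raise this transporter's exchange in K+, including in TM10 and TM12, while doing little in Na+. Your ranking could reward an imidazole response.

1. Dialyze the protein into each ion buffer, holding detergent and lipids constant, and confirm ligand binding.
2. Label both preparations with and without imidazole, restoring 60 mM during equilibration and 12 mM during labeling at matched pH.
3. For each peptide and time, subtract Na+ uptake from K+ uptake to get ΔD. The bias is ΔD with imidazole minus ΔD without it.
4. Rank frames using only imidazole-free differences that exceed replicate error, preferably at consecutive times.

Do not simply delete the suspect regions, because real potassium effects can overlap them, notably in loop 3 and part of TM12. The evidence is limited to this protein in detergent and gives no correction factor, so your own controls must decide.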